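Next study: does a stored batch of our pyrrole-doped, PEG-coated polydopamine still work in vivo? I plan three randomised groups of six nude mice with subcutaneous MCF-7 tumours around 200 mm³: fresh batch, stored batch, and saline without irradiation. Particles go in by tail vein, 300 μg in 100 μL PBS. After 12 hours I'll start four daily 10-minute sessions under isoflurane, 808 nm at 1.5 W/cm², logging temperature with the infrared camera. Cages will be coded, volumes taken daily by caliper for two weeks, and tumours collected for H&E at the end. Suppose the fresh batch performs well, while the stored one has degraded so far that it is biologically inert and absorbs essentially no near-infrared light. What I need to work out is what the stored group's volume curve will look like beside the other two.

The obvious expectation is that the stored group will follow the saline group. Inert particles that absorb no light add neither heat nor drug activity, so those tumours should keep growing while the fresh-batch tumours stall or shrink.

The stored group does get the laser, though, and the saline group does not. Could tissue absorb enough light by itself to slow growth and make a dead batch look partly active? That would require sustained temperatures of roughly 43 °C or more, and for ten-minute sessions, substantial killing would need several degrees beyond that.

Water absorbs very little at 808 nm, haemoglobin absorbs weakly, and albino nude skin over an MCF-7 tumour has essentially no melanin. Much of the light scatters away, and blood flow removes heat. An anaesthetised mouse's flank also starts cool, at roughly 32 to 35 °C. As a rough estimate, 1.5 W/cm² will add 4 to 8 °C, bringing it to the high 30s or low 40s for part of each session. Four such exposures, a day apart, amount to a small thermal dose, and any effect should be lost in the caliper scatter among six mice. A working batch, by contrast, would be expected to take tumours to around 50 °C. The camera logs will show how far apart the two groups are.

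The straightforward prediction therefore holds. The stored group's curve should rise steadily from about 200 mm³, overlapping saline within error, with no real dip during the four treatment days. The fresh group should separate from both during the first week and stay well below them through day 14. On H&E, stored-batch tumours should resemble saline tumours, with mostly viable tissue and no treatment-related zone of coagulative necrosis. The study will correctly show that the stored batch no longer works.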